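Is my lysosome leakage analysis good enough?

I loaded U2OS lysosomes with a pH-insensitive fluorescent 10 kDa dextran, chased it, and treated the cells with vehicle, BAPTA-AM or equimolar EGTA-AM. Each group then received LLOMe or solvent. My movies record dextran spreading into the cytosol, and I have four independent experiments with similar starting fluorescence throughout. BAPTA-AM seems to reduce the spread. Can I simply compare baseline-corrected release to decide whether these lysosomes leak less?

Yes, compare baseline-corrected dextran release as you propose.

Chelator experiments become troublesome when damage is scored by the arrival of a cellular protein. Galectin-8 recruitment, in particular, can require Ca²⁺ escaping at the lesion, so BAPTA-AM can remove its puncta without preserving the membrane. Someone using that readout should compare damage with galectin-3 and treat galectin-8 as a separate response. Your dextran was already inside the lysosomes and leaves by diffusion. There is no recruitment step for the chelator to block, so you do not need to add galectin staining.

Here is how I would process the movies.

1. Outline each cell and its lysosomal puncta, using the same rules in every group. Subtract background measured in a cell-free area.
2. Apply a single exclusion rule for cells that detach or lyse, and record how many each group loses.
3. For every frame, calculate the cytosolic fraction, F, as dextran intensity outside the puncta divided by whole-cell dextran intensity.
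4. Subtract each cell's starting F from its F at a common time point, chosen before the vehicle response reaches its plateau.
5. Within each pretreatment and experiment, calculate release as the mean change with LLOMe minus the mean change with solvent. This accounts for drift and any leakage caused by the pretreatment alone.
6. Compare release between pretreatments, paired by experiment. Your sample size is four, however many cells you filmed. Show the paired differences, their confidence interval and the full time courses.

If release is consistently lower with BAPTA-AM, report that it reduced LLOMe-induced lysosomal leakage of 10 kDa dextran. Keep the probe size in that sentence, since holes too small to pass it are outside the measurement.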